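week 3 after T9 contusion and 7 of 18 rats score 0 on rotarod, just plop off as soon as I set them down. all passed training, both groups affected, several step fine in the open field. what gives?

Most likely many aren't trying, which training doesn't prevent. Others may lack the trunk control and hindpaw placement that recover later than open field stepping.

Film them on a stationary rod, then at 4 rpm, letting all four paws settle first. T9 injury spares the forelimbs, so define an attempt beforehand as grasping and trying to stay on. This criterion is unvalidated, so have two blinded raters score it.

If they try but the hindquarters slide off, score 0 s, retest weekly and rely on BBB scores, adding the horizontal ladder for those that step. If they don't try, check for full bladders, sore paws and cage lid grip, then rest and retry twice. Code persistent refusal separately, leaving latency blank. If they stand securely and then bail out, retrain everyone at low speed, putting them straight back after drops.

Refusal zeros add variance and dilute group differences, but dropping every zero overstates recovery. Report the proportions refusing and staying on by group, and reanalyse with refusals as zero, since refusal may reflect impairment.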